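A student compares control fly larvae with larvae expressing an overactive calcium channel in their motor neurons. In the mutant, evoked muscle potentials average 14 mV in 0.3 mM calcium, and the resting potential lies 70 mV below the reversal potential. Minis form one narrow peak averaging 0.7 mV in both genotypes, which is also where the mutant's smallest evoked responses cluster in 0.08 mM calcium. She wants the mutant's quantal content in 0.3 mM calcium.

Question 1. When does dividing by the mean mini mislead?

It undercounts when hyperexcitable terminals produce enlarged, probably multivesicular minis, which can persist in tetrodotoxin. Quantal size must then come from the first evoked peak when most stimuli fail.

Question 2. Does that apply here?

It does not. Her minis match both the controls and the smallest evoked responses, so their mean represents one vesicle.

Question 3. What is the quantal content?

The ordinary ratio gives 14/0.7 = 20. Correcting for nonlinear summation gives 20/(1 − 14/70), or about 25 vesicles.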